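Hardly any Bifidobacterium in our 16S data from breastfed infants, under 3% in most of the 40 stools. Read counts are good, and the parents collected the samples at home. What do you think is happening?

My best bet is a methods bias, since Bifidobacterium often dominates in breastfed infants. I'd consider these causes in order:

1. Your primers may miss them. Standard 27F is well known for mismatching Bifidobacterium. If you used it, switch to a version supplemented for bifidobacteria, or to V4 with 515F/806R.
2. Lysis may be too gentle for their tough walls. This is the main suspect if you already use V4 or V3–V4. Re-extract with 0.1 mm beads, using about three one-minute beatings with cooling between.
3. The result may be real. Some cohorts in industrialised countries carry very little, particularly in the first weeks or after caesarean delivery or antibiotics, so check your metadata.
4. Warm storage may have let other bacteria overgrow. Look for Enterobacteriaceae rising with transit time, and use stabiliser tubes or home freezing next time.

First check your primers and protocol, and confirm that the reads aren't being lost at merging or labelled only to family. Then run Bifidobacterium qPCR and total 16S qPCR on six to eight stools, comparing the original extracts with bead-beaten ones. Include a whole-cell mock community containing the genus.

A high proportion in the original extracts implicates the sequencing primers or pipeline, while a rise after beating implicates lysis. If both stay low in promptly frozen samples and the mock looks right, I'd believe the result.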